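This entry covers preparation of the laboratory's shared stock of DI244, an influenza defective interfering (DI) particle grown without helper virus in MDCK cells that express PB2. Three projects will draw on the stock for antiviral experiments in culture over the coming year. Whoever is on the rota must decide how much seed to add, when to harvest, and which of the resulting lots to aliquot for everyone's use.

1. Seed at 0.01 plaque-forming units (PFU) per cell. Lots seeded at 0.0001 reach normal plaque and hemagglutination titers, but hold much less DI RNA and suppress virus over tenfold less. Do not raise the input to 0.1, which also weakens suppression.
2. Harvest when the plaque titer on PB2 cells peaks, because it falls afterward.
3. Give ordinary MDCK cells 125 μL of each lot per million cells, and give control wells medium alone. Equal volumes let you compare what each lot delivers.
4. Add standard virus at 0.01 PFU per cell. Keep this challenge low, since a multiplicity of 10 hides differences between lots.
5. At 24 hours, count released virus by plaque assay on ordinary MDCK cells. DI244 cannot form plaques there, so only standard virus is counted.
6. Divide the control yield by the yield with each lot. This fold suppression is the basis for selection, because lots with matching titers, or even matching DI RNA, can differ in potency.
7. Aliquot the lot with the greatest suppression.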